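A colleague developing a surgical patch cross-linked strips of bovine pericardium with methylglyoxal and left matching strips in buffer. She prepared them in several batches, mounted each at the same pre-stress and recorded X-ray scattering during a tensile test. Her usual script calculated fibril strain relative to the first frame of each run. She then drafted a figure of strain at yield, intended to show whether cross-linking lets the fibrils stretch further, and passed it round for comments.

The figure cannot settle that question, because the treatment may have changed the first frame. A fibril can show extra strain by starting shorter or by finishing longer. In tendon, heavy methylglyoxal treatment can take 1–2 nm off the starting period, which is comparable to the whole native extension to yield. That size rests on limited evidence at high doses, so she needs to measure it in pericardium. The revision should go as follows.

1. Compare the period at pre-stress, D₀, between groups, and judge the difference against the controls' extension to yield. This check decides everything else. If the shift is negligible, her figure stands.

2. If it is appreciable, plot stress against absolute D for every strip. Plotting D − D₀ would retain the offset, and borrowing the control baseline could give taut, treated fibrils negative strains.

3. Locate tissue yield with a 0.2% strain offset and compare D there. Inspect the peaks, which can broaden or split after yield. Fit a split peak with two Gaussians to distinguish loaded from relaxing fibrils.

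4. Taking each difference as treated minus control, calculate Δextension = ΔD_yield − ΔD₀. Give confidence intervals for all three terms, with percentage strain as a secondary result.

5. Report the steepest slope of smoothed fibril stress against D as stiffness in MPa/nm. Tissue stress divided by fibril area fraction gives fibril stress only if the matrix carries negligible load. She should justify that conversion for her less aligned tissue and measure her own fraction.

6. Include preparation batch as a factor in the comparisons.

She can say that cross-linked fibrils reach a longer period only if ΔD_yield supports it. Her strains remain valid as extension from the mounted state, and matching periods would not prove that the molecules are equally strained.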